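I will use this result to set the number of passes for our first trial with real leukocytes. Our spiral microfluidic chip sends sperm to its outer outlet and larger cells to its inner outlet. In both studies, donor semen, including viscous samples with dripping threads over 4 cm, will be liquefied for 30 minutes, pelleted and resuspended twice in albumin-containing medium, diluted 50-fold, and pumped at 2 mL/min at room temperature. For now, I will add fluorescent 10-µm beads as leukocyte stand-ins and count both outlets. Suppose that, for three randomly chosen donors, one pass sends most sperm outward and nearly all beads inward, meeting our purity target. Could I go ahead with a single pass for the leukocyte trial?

Spiral sorting depends on the balance between inertial lift and Dean drag, so my first question is whether a stringy sample could upset it. Elastic forces can move focusing positions, and three random donors might include no viscous specimen. But how much seminal plasma reaches the chip? If each spin leaves even a tenth of the liquid behind, two spins leave one percent, and the 50-fold dilution brings that to about 0.02 percent. The fluid is then essentially medium, with the same preparation, temperature and flow in both studies. I see little room for donor viscosity to change the pass number.

Are beads close enough to leukocytes? Most seminal leukocytes are granulocytes, roughly 9 to 12 µm across in suspension, followed by larger macrophages. Lift relative to Dean drag scales roughly with diameter cubed, so a 9-µm cell has about 70 percent of the bead's ratio, while a sperm head treated as a 4-µm particle has about 6 percent. The main populations stay well apart. Small lymphocytes and cell deformability could soften the separation, but measuring that difference is the purpose of the first leukocyte trial.

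Could swimming carry sperm into the wrong stream? At around 50 µm per second, with a transit of about a second or less, they move tens of micrometers at most in assorted directions. Any resulting loss is already included in the bead experiment, which uses real sperm.

What about crowding or sticking? Even 100 million sperm per milliliter becomes 2 million after dilution, far below one percent by volume. Leukocytes will be sparse too, albumin limits adhesion to the walls, and any small leukocyte clumps should still sort as large particles.

None of these gives me a reason to add a pass, which would cost sperm recovery and handling time. I am fairly confident that the bead result is a sound basis for this starting choice, so yes, go ahead with a single pass for the leukocyte trial.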